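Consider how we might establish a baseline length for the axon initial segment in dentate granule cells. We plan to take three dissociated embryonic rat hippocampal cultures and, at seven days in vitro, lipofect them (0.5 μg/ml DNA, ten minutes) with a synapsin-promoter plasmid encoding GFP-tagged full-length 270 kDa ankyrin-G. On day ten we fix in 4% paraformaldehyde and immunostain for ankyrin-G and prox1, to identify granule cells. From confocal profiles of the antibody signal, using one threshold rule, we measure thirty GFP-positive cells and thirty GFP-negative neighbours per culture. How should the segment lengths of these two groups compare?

We first need to ask whether the label leaves the structure alone. Ankyrin-G is the scaffold that organizes the initial segment, recruiting channels and linking them to spectrin, so its supply helps set the segment's extent. Our construct adds a functional form on top of the endogenous protein for three days, while the segment is still maturing. The brief lipofection limits how many cells take up plasmid, but does not ensure low expression in those that do.

The extra scaffold is likely to accumulate farther along the axon. Because the antibody recognizes both tagged and native protein, our profiles will include that extension, and a common threshold rule cannot remove it. Only the GFP-positive group is affected, so we should take our baseline from untransfected prox1-positive cells, adding a GFP-only transfection to separate the effect of ankyrin-G from that of lipofection.

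We expect the GFP-positive cells to have longer segments than their neighbours, by an amount that depends on expression, and so to overestimate the normal length.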